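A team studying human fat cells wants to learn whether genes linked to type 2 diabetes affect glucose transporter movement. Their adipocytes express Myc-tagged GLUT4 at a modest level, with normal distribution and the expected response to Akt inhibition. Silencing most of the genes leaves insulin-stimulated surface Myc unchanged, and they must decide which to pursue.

The usual approach discards these genes, but healthy-looking reporters can miss knockdown effects.

**How should they check?** Silence about ten known regulators in tagged and parental cells. Regress tagged on endogenous surface GLUT4 responses, each divided by its non-targeting control. Repeat for endogenous transferrin receptor in both lines.

**What implicates the reporter?** The GLUT4 slope is flat while the receptor slope approaches one.

**When can they drop a gene?** They should first retest it in parental cells with a validated surface antibody, such as LM052. The warning rests on one mouse model.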